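Dear student,

What we call "off" is often only "less", and less may be plenty. Speech researchers use software to remove natural variation from the vowels that speakers hear themselves say. Even at the zero setting, much can remain, probably because of tracking and filtering errors. If speakers keep correcting their vowels, it is tempting to decide that they don't need hearing to do so. The setting has been mistaken for what was delivered.

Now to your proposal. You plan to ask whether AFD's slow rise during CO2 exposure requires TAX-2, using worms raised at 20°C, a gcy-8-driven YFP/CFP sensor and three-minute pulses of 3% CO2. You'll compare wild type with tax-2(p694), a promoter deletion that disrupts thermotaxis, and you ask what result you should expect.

You too are trusting an intervention to remove something entirely, and if it doesn't, whatever continues will seem independent of it. Your allele is the software setting, TAX-2 function is the sound in the headphones, and the slow rise is the continuing correction.

Expect that rise to persist, and in fact to grow, which no analogy would have told you. You would conclude that it doesn't need TAX-2, yet it is absent in the null, tax-2(ot25). Nobody has established why the alleles disagree.

The speech researchers can record their headphones, but your sensor can't report how much TAX-2 remains, so image the null alongside. Neither allele abolishes the whole response, so score the initial dip, late rise and removal spike separately, since averaging can cancel dip against rise. The null also weakens gcy-8 expression. Keep and genotype dim worms, lengthen exposures with matched controls, and confirm that a wild-type-sized rise would stand above your noise before calling it absent.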